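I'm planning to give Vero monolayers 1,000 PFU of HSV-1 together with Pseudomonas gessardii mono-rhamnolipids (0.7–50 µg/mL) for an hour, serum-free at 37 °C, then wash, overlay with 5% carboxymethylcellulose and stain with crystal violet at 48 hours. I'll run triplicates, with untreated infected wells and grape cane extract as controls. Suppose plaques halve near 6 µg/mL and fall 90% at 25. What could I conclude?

Picture the hour from both sides. The virion meets a surfactant that can insert into its envelope, which it cannot repair. The Vero cell meets the same surfactant without serum to soak it up, but has far more membrane, can repair it, and then gets a wash and two days to recover.

Could we be losing plaques because we are losing cells? That would require substantial injury at 6 µg/mL, roughly 12 µM. Mono-rhamnolipids generally lyse cells at tens of µg/mL or more, so this is unlikely, although our top dose deserves a look. Crystal violet also shows us the host directly: killing enough cells to remove 90% of plaques would leave a thin or stripped lawn. Uninfected wells given the same exposure would document this.

We also need wells large enough to resolve 1,000 plaques, since merging would undercount the control and understate inhibition.

With intact lawns, we can conclude that the mono-rhamnolipids inhibit HSV-1 infection in vitro, with an IC50 near 6 µg/mL and an IC90 near 25 µg/mL under these conditions. Envelope damage is the likeliest mechanism, but simultaneous addition cannot separate it from blocked attachment or entry. Pretreating virus and diluting it, alongside pretreating cells and washing them, would help distinguish these.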